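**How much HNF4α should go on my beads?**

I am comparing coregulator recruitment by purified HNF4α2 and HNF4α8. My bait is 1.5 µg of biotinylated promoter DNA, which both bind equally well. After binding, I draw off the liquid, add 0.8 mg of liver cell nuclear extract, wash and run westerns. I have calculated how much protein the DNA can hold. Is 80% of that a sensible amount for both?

**Best answer:** Your western signal comes from whatever complexes remain on the beads after the last wash. Much of the factor you loaded can leave along the way, so calculated capacity is a poor guide. Adding factor can even reduce coactivator recovery while you are below capacity and have drawn off unbound protein. Two equally good DNA binders may recruit best at inputs severalfold apart, and at 80% your stronger recruiter could look like the weaker one.

Released factor might hold coactivators in solution, but that explanation is untested, and crowding or aggregation could contribute. The evidence for the decline is narrow, so find out whether HNF4α shows it:

1. Settle your DNA, extract, volume, incubation time and washes, and keep them fixed.
2. Pick an established coactivator of both isoforms as your benchmark, ideally outside your candidate set.
3. Put each isoform through the full pulldown at 0, 0.06, 0.125, 0.25, 0.5, 1, 2 and 4 µg. This step matters most, and a DNA-binding curve cannot replace it.
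4. Blot for the benchmark, another known coactivator and retained HNF4α, using an epitope common to both forms. For a loading control, use a protein that binds the DNA beads independently of HNF4α.
5. Give each isoform the lowest input that brings the benchmark near its maximum above the zero lane, even if the amounts differ. Extend the series if the best lane is at an edge, and confirm that the other coactivator also recovers well.
6. Compare the isoforms at these inputs on one gel, in three independent pulldowns. Report absolute recovery and (coregulator signal − no-factor signal) / factor retained after the final wash.

That ratio does not measure affinity and can vary with dose, so check differences at adjacent inputs and by chromatin immunoprecipitation in cells. If you need equal occupancy, match where neither isoform has passed its peak. Titrate again whenever the factor, template or extract changes.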